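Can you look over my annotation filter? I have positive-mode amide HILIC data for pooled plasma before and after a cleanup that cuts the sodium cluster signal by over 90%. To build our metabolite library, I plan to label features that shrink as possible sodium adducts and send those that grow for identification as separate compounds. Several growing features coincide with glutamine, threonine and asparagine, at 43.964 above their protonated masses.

Drop that filter, because those features are probably [M+2Na−H]⁺ ions and would become false library entries. Desalting can enlarge these adducts for polar amino acids eluting after sodium, probably because ionization recovers while enough sodium remains to form them. Expect shrinkage only for the earliest, least polar amino acids.

Locate sodium at m/z 226.95, then assign adducts by exact mass difference and matching peak shape, whichever way their areas move. Evidence for the pattern is limited, so confirm your assignments by spiking standards into both extracts.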